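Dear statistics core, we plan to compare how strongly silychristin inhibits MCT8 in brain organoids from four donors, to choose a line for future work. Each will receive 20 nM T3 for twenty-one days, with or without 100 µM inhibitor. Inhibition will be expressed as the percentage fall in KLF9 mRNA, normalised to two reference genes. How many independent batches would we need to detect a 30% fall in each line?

A sample size calculation takes for granted that the endpoint tracks the quantity of interest. Yours converts a change in a regulated response into a degree of inhibition several steps earlier. Where that conversion is unsound, replication only makes the wrong interpretation look more certain.

KLF9 is your surrogate for transport, and with this exposure silychristin can raise it above T3 alone. Deiodinase inhibition does likewise, and why silychristin should do so is unresolved. You could obtain negative inhibition in all four lines and call them resistant, or select whichever happened to rise least.

Because blockade need not lower expression, we should power the comparison on reduced T3 depletion from the medium. Please run pilot batches of every line with vehicle, T3 alone, T3 plus silychristin, T3 plus 30 µM iopanoic acid, and organoid-free T3 wells. Use 24 hours of pretreatment and eight organoids per 4 mL, and collect for LC-MS/MS 72 hours after the final complete change. Depletion is 1 − (T3 with organoids / T3 without). A halving is a reasonable first guess, though absolute values differ between lines.

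Check size and apoptosis so that tissue loss isn't ranked as inhibition. Also measure 3,3′-T2 and 3′-T1, whose balance should hold steady with transport inhibition and swing towards T2 with iopanoic acid. Then send us each batch's difference in depletion between T3 alone and silychristin, and we will calculate the number of batches from the spread of those differences.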